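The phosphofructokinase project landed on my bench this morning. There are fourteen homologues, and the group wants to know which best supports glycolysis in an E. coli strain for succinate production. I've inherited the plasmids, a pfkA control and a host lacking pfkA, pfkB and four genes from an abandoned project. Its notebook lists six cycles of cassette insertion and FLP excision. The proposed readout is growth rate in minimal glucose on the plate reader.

Before trusting that readout, I need to know how fast this host can grow when phosphofructokinase is plentiful. If something else holds it back, every passable homologue will reach the same rate as pfkA, and I'll mistake a poor enzyme for a good one.

First comes the history. Each excision leaves an FRT site, and later FLP rounds can recombine those sites. The extra deletions could also cost growth. Confirming that the genes are gone settles neither concern. Editing is easy for us, so I'll begin a clean version while testing this one.

Second, I'll grow the wild-type ancestor, the host with empty vector and the host with pfkA in the same minimal glucose. I'll fit µ as the slope of ln(OD) against time in exponential phase, then calculate recovery = µ(pfkA rescue)/µ(ancestor). This is the comparison that matters most, and the current plan omits it.

Third, I'll read that ratio alongside a few dissimilar homologues. Recovering most of the ancestral rate, with clear differences between enzymes, would let me keep the host. Recovering only about a third, with everything tied, would make me distrust it. These are rough guides, since expression and plasmid burden shift the ratio too.

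Fourth, if it looks suspect, I'll finish the replacement rather than gamble on repairing one locus. I'll use Cas9 in a healthy parent, ideally our production background, deleting pfkB and then pfkA. I'll maintain the cells on glycerol and cure the editing plasmids.

Fifth, I'll repeat the three controls to see whether rebuilding helped, then run all fourteen. Favourites from a growth-limited host could just be lucky wells. If rates remain bunched, I'll assay extracts to distinguish similar enzymes from an insensitive readout.

Last, I'll measure succinate and by-products under production conditions before recommending anything, and recheck the leaders at the copy number we intend to use.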